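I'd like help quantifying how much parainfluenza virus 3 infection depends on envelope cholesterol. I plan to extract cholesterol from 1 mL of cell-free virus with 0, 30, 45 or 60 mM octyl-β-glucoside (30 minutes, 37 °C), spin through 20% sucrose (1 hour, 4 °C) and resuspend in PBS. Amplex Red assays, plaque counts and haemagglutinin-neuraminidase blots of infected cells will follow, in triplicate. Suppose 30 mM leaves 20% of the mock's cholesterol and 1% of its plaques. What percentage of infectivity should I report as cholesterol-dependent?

Let's start with what the reagent does to an envelope. Octyl-β-glucoside is a detergent with a critical micelle concentration of roughly 20 to 25 mM, so all three doses are in the range used to dissolve viral membranes. Our virus stock is unlikely to hold enough lipid to soak up the excess.

Could we be losing plaques through physical damage, then? To explain the result, damage would have to disable 99% of infectious particles, which is quite plausible after 30 minutes at 30 mM. We would extract phospholipid, haemagglutinin-neuraminidase and fusion protein along with cholesterol. These would mostly stay above the sucrose while stripped cores pellet, so cholesterol and plaques would fall together even if the virus had no need for cholesterol. Blots of infected cells would only repeat the plaque result.

We therefore can't report any percentage as cholesterol-dependent. The 99% loss most likely reflects detergent inactivation. We should instead titrate methyl-β-cyclodextrin, starting around 1 to 10 mM, and check that the pelleted particles retain their glycoproteins and RNase-protected genomes. Then we add cholesterol back. The infectivity that is lost from intact particles and restored by replenishment is what we can attribute to cholesterol.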